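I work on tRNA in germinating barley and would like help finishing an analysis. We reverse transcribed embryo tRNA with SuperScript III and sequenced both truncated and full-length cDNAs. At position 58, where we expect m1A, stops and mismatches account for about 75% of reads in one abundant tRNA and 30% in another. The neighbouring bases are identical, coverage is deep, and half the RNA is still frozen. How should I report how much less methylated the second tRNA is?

A read with the correct base can come from a methylated molecule, because reverse transcriptase sometimes passes m1A and inserts T. How often it does so varies between sites, even with matching neighbours, and the signal can understate occupancy twofold or more. Your second tRNA could therefore be less, equally or more methylated.

1. Calculate a, the fraction of reads covering the 3′ neighbour that end there, and m, the mismatch fraction among reads covering position 58. Combine them as s = a + (1 − a)m.

2. Confirm that m1A causes the signal, since other modifications can mimic it. Ideally, use material lacking the methyltransferase activity, and correct for its background.

3. For now, report each occupancy as between s and 100%, assuming equal recovery of truncated and full-length cDNAs. If your percentages survive these steps, that means 75–100% and 30–100%. Do not suggest an order.

4. Purify each tRNA separately from the frozen half. This is the step that lets you answer your question. Digestion pools every position, so if either tRNA has another m1A, isolate a fragment containing only your site.

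5. Digest to nucleosides and run LC-MS with an isotope-labelled internal standard. Occupancy is the molar ratio m1A/A times the number of adenosines in the molecule digested. Allow roughly 10% error. If you use fragments, check that their sites sum to the intact tRNA's total.

6. Compare these occupancies, and divide each s by its occupancy to obtain a detection probability. Reuse it only for that site and protocol, treating later comparisons as semi-quantitative.

More reads cannot expose silent bypass, and a calibration on short matching oligonucleotides may not hold in native tRNA. The evidence for unequal detection is narrow and comes from rRNA, with folding an untested explanation. Your two detection probabilities will show whether it occurs here.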